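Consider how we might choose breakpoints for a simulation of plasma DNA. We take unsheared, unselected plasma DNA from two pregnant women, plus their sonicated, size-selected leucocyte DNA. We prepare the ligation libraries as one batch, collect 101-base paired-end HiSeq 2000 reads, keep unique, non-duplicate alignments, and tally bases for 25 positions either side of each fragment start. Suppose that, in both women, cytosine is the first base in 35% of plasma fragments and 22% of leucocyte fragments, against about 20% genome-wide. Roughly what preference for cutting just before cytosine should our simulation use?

What I am counting is the 5′ base of molecules that survived end repair, ligation, amplification and alignment. End repair fills in 5′ overhangs and trims 3′ ones, so the original 5′ base should be preserved. Could ligation or sequencing favour cytosine enough to fake the signal? If plasma had no cleavage preference, I would expect it to resemble the leucocyte DNA prepared alongside it. That shows only 22% against 20%, far short of 35%. Sonication would have to avoid cytosine strongly, and almost exactly cancel the library bias, to hide an artefact that large, which seems unlikely.

I also wonder about composition, since nucleosome protection and size selection could sample somewhat different DNA. But 35% cytosine would require roughly 70% GC, which is implausible for bulk plasma DNA, and my flanking positions will show any smaller shift.

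So I would treat the preference as real. Cytosine starts are enriched about 1.75-fold over the genome, or 1.6-fold over the control. For a per-site cutting weight I need the odds ratio: (35/65)/(20/80) is about 2.2, or 1.9 against the control. I would make a cut just before cytosine roughly twice as likely as one before any other base, on each strand.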